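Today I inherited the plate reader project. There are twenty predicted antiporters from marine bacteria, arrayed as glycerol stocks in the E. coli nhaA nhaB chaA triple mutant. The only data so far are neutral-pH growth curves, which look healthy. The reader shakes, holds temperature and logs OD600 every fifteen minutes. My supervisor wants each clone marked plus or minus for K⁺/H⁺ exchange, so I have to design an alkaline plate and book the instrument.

For a plus or minus call, I need the vector wells to stay flat, and that depends mostly on the medium. If I add the usual 87 mM KCl, the host will cope with pH 8.0 unaided, leaving me to compare curves that all rise. At pH 8.5 the vector would flatten, but some working antiporters might as well. The answer is pH 8.0 with only the potassium that the nutrients bring.

First, I will make broth from 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, using Tris base to set portions to pH 7.0 and 8.0. No KCl or NaCl goes in, and I must not touch up the pH with KOH or NaOH.

Second, every plate gets blanks, empty vector, a proven K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter, which would expose rescue by contaminating sodium.

Third, I will grow starters in the pH 7.0 portion to a cuvette OD600 of 1.0, then put 2 µL into 198 µL at each pH. Water in the outer wells should limit evaporation.

Fourth, I will book a full 24 hours at 37 °C and make calls from the last reading. Rescued cells can lag for roughly half a day under sodium stress, and a similar delay here could defeat an overnight slot.

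Fifth, I will inspect the controls. Every strain must grow at 7.0, and at 8.0 the positive must rise while both negatives stay flat. If that fails, I will run a fine pH series from 7.5 to 8.5 and keep the mildest setting that splits them. This check matters because the recipe has little evidence behind it, and microwells may behave differently.

Finally, minus clones get another plate with 87 mM KCl in case of weak potassium affinity. Plus clones go on to everted vesicles, where sodium-free KCl should dequench acridine orange.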